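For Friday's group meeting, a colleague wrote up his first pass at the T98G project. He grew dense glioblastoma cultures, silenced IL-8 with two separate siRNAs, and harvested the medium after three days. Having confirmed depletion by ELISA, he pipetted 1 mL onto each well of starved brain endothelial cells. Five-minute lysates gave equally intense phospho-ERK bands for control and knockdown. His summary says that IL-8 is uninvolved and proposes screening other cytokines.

The depletion is convincing, but the conclusion is premature because nothing shows that this assay could register less stimulus. Medium from dense tumour cultures can be potent enough for residual cytokine and redundant factors to sustain a maximal signal.

The missing experiment is a dose curve. He should apply control medium as harvested and at 1:5, 1:20, 1:50 and 1:100, adding weaker mixtures if the bands have not faded. The useful dose lies just under the plateau, comfortably above the starved baseline. He should settle on it before collecting replicates and use it for control and knockdown alike. If it is 1:20, each well receives 50 µL of conditioned medium in 950 µL of warm serum-free medium, fully replacing the old liquid.

Even a real contribution will probably appear as a partial decrease, since ERK has many inputs. Recombinant IL-8, added back to match the diluted control, should reverse it. For now, his summary should say only that knockdown had no detectable effect at full strength.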